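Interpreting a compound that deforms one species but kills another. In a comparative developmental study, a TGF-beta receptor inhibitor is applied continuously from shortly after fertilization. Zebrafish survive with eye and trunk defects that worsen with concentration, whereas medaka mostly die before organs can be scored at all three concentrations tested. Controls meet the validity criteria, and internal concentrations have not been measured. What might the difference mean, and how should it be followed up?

My best bet is that exposure starts too early for medaka. With the Nodal receptor inhibitor SB-505124, medaka dosed before the blastula stage can disintegrate, whereas a blastula start gives survivors with eye and trunk defects. Zebrafish tolerate the early start. The reason is unknown, and your compound may behave differently, so test timing directly. The zebrafish eye and trunk defects fit Nodal inhibition, assuming this is an ALK4/5/7 inhibitor, and early death could be hiding the same effect in medaka. The compound is developmentally toxic in both, but you cannot yet claim different mechanisms or intrinsic sensitivities.

The gap could reflect how each species tolerates early pathway loss, or different internal doses, since their chorions, yolks and developmental rates differ. Off-target toxicity is the next candidate. I would follow up in this order:

1. Start exposure at cleavage, blastula (medaka stage 10 to 11) or after gastrulation, matching the species by stage. If the blastula start gives malformed survivors, early exposure is driving the deaths, and you have a usable protocol even if lowering the dose fails.

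2. Extend the medaka range downward with five or six threefold dilutions and matched solvent controls, using about 20 embryos per group in three spawnings. Include both cleavage and blastula starts, or you could miss the usable window. Eye and axial defects at lower doses from the early start would suggest that the original range was simply too high.

3. Watch when they die, ideally by time-lapse. Failure during epiboly is compatible with pathway inhibition, whereas cleavage arrest points toward general toxicity.

4. Measure phospho-Smad2 or a target such as lefty at early gastrula, before embryos deteriorate. Confirm with a structurally unrelated inhibitor or lefty mRNA. If equally strong suppression by these routes spares the medaka, suspect an off-target effect.

5. Measure internal concentrations by LC-MS if a difference remains, using rinsed embryos with chorions removed. Responses that align by internal dose indicate uptake or clearance, while a persistent gap supports a difference in susceptibility.

The first three steps can share one experiment. Report mortality and malformation separately, with LC50 and EC50 values where possible, and record organs in the dead medaka as unscorable so that they are not counted as unaffected.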